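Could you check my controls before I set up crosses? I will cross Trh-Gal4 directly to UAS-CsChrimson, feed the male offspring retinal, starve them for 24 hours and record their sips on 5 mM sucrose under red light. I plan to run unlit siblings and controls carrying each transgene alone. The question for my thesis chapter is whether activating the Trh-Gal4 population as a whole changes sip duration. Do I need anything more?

Your design is sufficient. Extra work becomes necessary when the Trh/tsh flip-out is used to place an effect in the ventral nerve cord. That line also labels a few posterior lateral protocerebral neurons and some lateral subesophageal neurons whose position recalls sugar-responsive cells. Its longer sips in starved flies have to be credited to all three groups pending separate tests.

You are using the full driver and asking about everything it labels, so you have no location to misassign.

Give all genotypes the same retinal feeding, dark housing and starvation with access to water. Run each one lit and unlit, interleaved across arenas and times of day. Summarize sip duration for each fly, and treat the fly as the unit of analysis. Then test whether light changes sips more in the experimental genotype than in the single-transgene controls. Expect shorter sips, since that is what activating the full population does in starved flies.

Set up the crosses as planned, and state your result as an effect of activating Trh-Gal4 neurons.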